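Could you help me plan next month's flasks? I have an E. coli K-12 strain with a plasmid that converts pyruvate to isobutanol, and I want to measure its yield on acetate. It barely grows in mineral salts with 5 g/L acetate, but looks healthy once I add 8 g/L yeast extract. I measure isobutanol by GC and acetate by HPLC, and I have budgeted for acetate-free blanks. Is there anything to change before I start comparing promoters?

Change the medium first. Yeast extract may supply nearly all your isobutanol. Your blanks would show that, but you would still be ranking promoters in cultures that hardly convert acetate to product.

1. Replace the extract with one starting dose of 0.88 g/L aspartate in well-buffered mineral medium with trace metals and 5 g/L acetate.
2. Include, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.
3. Try a host lacking ldhA and adhE beside yours, even with good aeration. Start washed cells at OD600 0.5 and 30°C.
4. Test zero, half, full and double aspartate, each with its own blank. Keep the lowest dose that preserves production above the blank.
5. Report (isobutanol with acetate − isobutanol without) / acetate consumed, and confirm that isobutanol keeps accumulating after aspartate disappears.

This recipe rests on limited evidence for acetoin and butanediol in E. coli W. Isobutanol also comes from pyruvate, which is encouraging, but let step 4 decide whether it transfers.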